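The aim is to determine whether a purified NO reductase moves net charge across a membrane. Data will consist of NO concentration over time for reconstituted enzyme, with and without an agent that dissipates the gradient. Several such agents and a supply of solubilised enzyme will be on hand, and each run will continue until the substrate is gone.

Each agent will first be tested at its working dose on solubilised enzyme, alongside solvent and untreated controls. We will select one that preserves the rate. On limited evidence, valinomycin lowers the detergent activity of one quinol-dependent reductase, while CCCP does not.

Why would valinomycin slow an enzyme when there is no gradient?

The cause is unknown. It might act on the protein, or the loss might stem from its solvent or be specific to micelles. Both agents stimulate that enzyme similarly in liposomes, so inhibition there is not established, and we will apply no correction.

From separate complete traces, we will find the NO concentration of maximal activity and divide uncoupled by coupled rate at that point. Early slopes at high NO understate this ratio for the quinol-dependent enzyme, whose inhibition by NO in liposomes is clear only after uncoupling.

Controls will comprise a second donor, non-electrogenic cytochrome c-dependent reductase at similar turnover on a shared donor, and a co-reconstituted aa3-type oxidase to check tightness. If these pass, a ratio reproducibly above 1 will be accepted as support for charge movement, without implying pumping.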